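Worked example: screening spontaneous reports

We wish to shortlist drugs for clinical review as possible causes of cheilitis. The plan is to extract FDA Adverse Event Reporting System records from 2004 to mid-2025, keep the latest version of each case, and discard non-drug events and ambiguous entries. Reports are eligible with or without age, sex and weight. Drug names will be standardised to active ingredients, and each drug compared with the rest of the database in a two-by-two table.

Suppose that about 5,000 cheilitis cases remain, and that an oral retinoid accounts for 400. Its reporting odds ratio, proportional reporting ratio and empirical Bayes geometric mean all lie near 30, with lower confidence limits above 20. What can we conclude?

I'll start with what a keratinocyte in the lip experiences. Within hours of a dose, retinoid reaches it and begins altering transcription. Over the following days it differentiates differently, and the already thin barrier above it sheds more readily and loses water. The lip dries and cracks, and daily dosing keeps it that way, so the condition is still present when someone notices it. Later healing or a delay in filing doesn't change the recorded event. A strong association is what I'd expect biologically.

Could including reports without age, sex or weight have manufactured it? None of those fields enters the two-by-two table, so their absence matters only if incomplete reports are strongly tied to both this drug and this event. A ratio near 30 means that I'm seeing 400 cases where roughly 13 would be expected. Missingness would need an implausibly strong link to both to produce that excess. Excluding those reports would lose information and could introduce selection of its own.

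I also wonder about inflated reporting. Retinoid patients are closely monitored, cheilitis is a familiar effect, and keeping the latest case version doesn't remove duplicates submitted under different numbers. These could shift the ratio, but even if half the 400 reports were artefacts, it would remain around 15. The agreement among the three measures offers little protection against such bias, since they use the same counts, though the lower limits and the lack of Bayesian shrinkage dispose of a small-number fluke.

I conclude that this is a strong, credible signal of disproportionate reporting, and that the retinoid belongs on the shortlist. Since cheilitis is an established retinoid effect, it also serves as a positive control for the screen. I can't read the result as a thirtyfold patient risk or derive an incidence, because the database doesn't count everyone treated, and the causal judgement rests on clinical and pharmacological evidence as well.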